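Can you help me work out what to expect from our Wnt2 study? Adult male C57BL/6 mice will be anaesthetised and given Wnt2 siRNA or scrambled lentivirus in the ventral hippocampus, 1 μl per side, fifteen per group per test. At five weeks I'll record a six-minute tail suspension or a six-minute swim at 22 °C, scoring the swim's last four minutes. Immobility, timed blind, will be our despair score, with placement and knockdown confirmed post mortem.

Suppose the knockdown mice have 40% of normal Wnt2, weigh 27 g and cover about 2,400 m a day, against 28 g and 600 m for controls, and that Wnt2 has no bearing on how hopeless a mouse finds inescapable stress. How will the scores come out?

The knockdown mice will very probably show less immobility in both tests. They will score as less despairing, as though given an antidepressant, even though Wnt2 has no effect on despair in your scenario.

The reason is their activity. They cover four times as much ground as controls, and both tests simply time how long a mouse stops moving. An animal with a much stronger drive to move tends to struggle and paddle for longer and to resume sooner after each pause. This is also why stimulants give false positives in these assays. A 10% difference in daily distance might not matter, but a fourfold difference is unlikely to vanish during testing.

Daily distance doesn't convert directly into seconds of immobility, so I can predict the direction more confidently than the size, and you shouldn't expect scores exactly a quarter of control. Scoring only the last four minutes of the swim won't protect you, since that is when controls settle into floating and persistent movement stands out most. The 1 g weight difference is under 4% and too small to matter much for buoyancy or effort.

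Blind scoring and post-mortem checks will establish that the difference is real and follows the knockdown, but they cannot tell you why the mice move more. Agreement between the two tests won't help either, because both depend on movement.

Report the outcome as reduced immobility in hyperactive animals, with the locomotor data alongside. Adjusting statistically for activity will be unreliable if the groups barely overlap. To ask about depression-related behaviour, add a measure that depends much less on movement, such as sucrose preference expressed as a fraction of total intake, bearing in mind that this assesses anhedonia.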